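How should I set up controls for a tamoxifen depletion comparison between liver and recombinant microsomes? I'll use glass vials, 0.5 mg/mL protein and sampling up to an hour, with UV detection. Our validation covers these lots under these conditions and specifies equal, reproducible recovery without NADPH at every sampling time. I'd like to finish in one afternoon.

You'll be reading enzyme activity from a shortfall, which also includes anything lost by other routes. One blank can serve unlike samples only if those routes take the same amount from each. With hydrophobic drugs they sometimes don't, and another preparation's control can then account for all the apparent metabolism.

Your validation answers that, because equal recovery is established for the very lots and conditions you'll use. This is when sharing a control is justified.

Run one replicated no-NADPH series with either preparation, alongside both active incubations, and extract everything alike. At each time, calculate percent depletion as 100 × (parent in the shared control − parent with NADPH) / starting parent.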